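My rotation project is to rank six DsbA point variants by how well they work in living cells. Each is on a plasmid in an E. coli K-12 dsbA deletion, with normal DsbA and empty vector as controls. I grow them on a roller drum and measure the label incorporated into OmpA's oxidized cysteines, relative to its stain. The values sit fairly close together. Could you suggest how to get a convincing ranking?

The usual first move is to add replicates, but your larger problem is a compressed range. With good aeration, most OmpA eventually forms its disulfide without DsbA, so even an inactive variant looks respectable.

Grow every strain, including both controls, in sealed screw-cap tubes with no headspace, and retain a roller set for comparison. Seed lightly so that the OmpA you measure is mostly made after oxygen is depleted. Use extra tubes for density readings. At OD600 0.4, or before growth stalls, open and promptly quench 1.8 mL with 200 µL of ice-cold 100% (w/v) TCA. Ice for at least 20 minutes, then label normally.

Within each oxygen condition, score label per OmpA as (variant − empty vector) / (normal DsbA − empty vector).

Ranking variants extends a lightly replicated observation, so try the controls first. Their gap should widen markedly in sealed tubes. If it does not, check for bubbles, oxidants in the medium and slow handling. A variant that scores poorly there may still suffice in air.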